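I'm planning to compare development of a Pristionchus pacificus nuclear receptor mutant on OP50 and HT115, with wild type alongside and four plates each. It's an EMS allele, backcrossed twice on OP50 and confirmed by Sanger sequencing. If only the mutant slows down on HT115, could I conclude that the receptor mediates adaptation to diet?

One stock is standing in for one gene here. Stocks carry other variants, and the comparison tests them all together. In C. elegans, the stock ceh-17 mutant's background hides a sleep deficit that appears on outcrossing. Your background could instead supply a deficit, for which the receptor would get the credit.

That happens in C. elegans, where a stray mutation in the copper importer chca-1 leaves growth almost normal on OP50 and halves its pace on HT115, no RNAi needed. In your species it's only a possibility, but you could claim just that this strain is diet-sensitive. Outcross further, and test several lines against an independent allele on pure HT115. Use bleached eggs, since 1% OP50 can mask the known defect. Credit the receptor if both alleles share the delay and the intact gene rescues it.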